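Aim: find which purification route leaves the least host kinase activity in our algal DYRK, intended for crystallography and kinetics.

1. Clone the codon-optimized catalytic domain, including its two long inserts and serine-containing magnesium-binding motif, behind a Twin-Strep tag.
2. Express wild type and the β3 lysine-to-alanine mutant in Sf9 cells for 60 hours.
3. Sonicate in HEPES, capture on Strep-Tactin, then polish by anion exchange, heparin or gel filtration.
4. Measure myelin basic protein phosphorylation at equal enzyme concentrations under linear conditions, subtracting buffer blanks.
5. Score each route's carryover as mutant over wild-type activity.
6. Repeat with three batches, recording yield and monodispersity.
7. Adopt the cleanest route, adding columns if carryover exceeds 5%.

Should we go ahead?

The proposed score treats all phosphorylation in the mutant preparation as host activity. Myelin basic protein is a broad substrate, which suits the detection of stray kinases, and linear conditions with buffer blanks handle saturation and assay background. The mutant might fold poorly and attract different contaminants, although yield and monodispersity would give some warning of that.

The less protected assumption is that the mutant is inactive. Replacing the β3 lysine usually cripples a kinase, but this residue positions ATP, and some kinases tolerate its loss or supply the charge from elsewhere. An unusual magnesium-binding motif and two long inserts suggest that this enzyme may hold its nucleotide differently. They do not prove compensation, but they make inactivity unsafe to assume. DYRKs also activate themselves by autophosphorylation during folding, so a partly competent mutant could emerge from expression already activated.

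If the mutant retained, for illustration, a tenth of wild-type activity, even perfectly pure protein would score 10% carryover. That value would reproduce across batches with clean blanks and monodisperse peaks. Real differences among routes would sit on top of this floor, and the 5% rule would demand further columns that consume crystallography material without lowering it. Similar scores across routes would be a hint, but could equally be read as a tightly bound host kinase. A mock purification would not fully settle the matter, because it would miss kinases that travel with the DYRK itself.

The comparison should proceed with one change: base the score on a mutant in which the catalytic-loop aspartate is replaced by asparagine, comparing it with the lysine mutant in the first batch. Activity found only in the lysine mutant would then point to residual catalysis. Substantial residual activity is far from certain, but this atypical active site makes it plausible enough to justify one more construct.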